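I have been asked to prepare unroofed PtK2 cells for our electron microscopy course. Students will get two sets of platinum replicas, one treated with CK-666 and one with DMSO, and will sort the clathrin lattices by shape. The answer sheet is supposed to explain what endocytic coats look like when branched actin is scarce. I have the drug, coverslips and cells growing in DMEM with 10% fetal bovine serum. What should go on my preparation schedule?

The usual preparation would be to add drug to the growth medium, but cultured mammalian cells can keep abundant branched actin under CK-666 in 2–10% serum. I could end up handing out replicas full of the networks my answer sheet says are missing.

Why would they survive? Serum might partly inactivate the drug or stimulate Arp2/3, though cell line, dose and timing could also explain it. My schedule doesn't depend on the answer, because there is a regimen that works in PtK2.

I'll keep attached cells in DMEM with 0.1% serum for about 18 hours, then give 200 µM CK-666 for 4 hours in L-15, also with 0.1% serum, before unroofing. Inhibition will be strong, though incomplete. Most lattices on the bottom membrane will lack branched actin, with flat ones larger and curved ones scarce.

The DMSO set needs identical starvation, since that alone enlarges flat lattices a little. In both sets I'll score the fraction of lattices touching branched actin, disregarding unbranched filaments. A treated batch goes into the teaching box once I've seen that its branches are largely gone.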